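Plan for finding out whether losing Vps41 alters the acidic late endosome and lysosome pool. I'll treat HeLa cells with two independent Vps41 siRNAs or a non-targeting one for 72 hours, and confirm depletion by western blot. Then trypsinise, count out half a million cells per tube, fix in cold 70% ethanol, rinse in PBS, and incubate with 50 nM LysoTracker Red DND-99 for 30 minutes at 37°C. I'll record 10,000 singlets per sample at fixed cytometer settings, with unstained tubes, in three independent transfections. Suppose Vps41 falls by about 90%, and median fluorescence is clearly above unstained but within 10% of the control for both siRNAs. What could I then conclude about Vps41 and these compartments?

The interpretation depends on what holds LysoTracker in a cell at the time of staining. The dye is a membrane-permeant weak base that accumulates where it becomes protonated. In living cells, the V-ATPase keeps late endosomes and lysosomes acidic, so the signal reflects their combined volume and acidity. This requires intact membranes and a supply of ATP.

In this plan, the cells enter 70% ethanol before they meet the dye. Ethanol extracts lipids, permeabilises membranes and stops metabolism, so the pH gradients collapse. Rinsing in PBS and warming to 37°C cannot restore them. Any difference in acidity caused by losing Vps41 is therefore erased before it can be measured.

Fluorescence above the unstained tubes offers no reassurance, because those tubes measure only autofluorescence. A somewhat lipophilic dye can still associate with residual lipid and protein in fixed cells. In live cells, such nonspecific retention is usually a modest background and would have to dominate the signal to conceal a large change. Here it would account for essentially all the added fluorescence. Similar cells would retain similar amounts, so agreement within 10% is expected for both siRNAs, whatever happened to their lysosomes.

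The experiment would show that Vps41 was efficiently depleted, but nothing about whether the acidic compartment pool changed. It should be repeated by staining live cells with 50 nM LysoTracker for 30 minutes at 37°C in medium, then harvesting quickly and analysing them unfixed, with a viability dye to exclude dead cells. A parallel sample pretreated with bafilomycin A1, at around 100 nM for an hour, would establish how much of the signal depends on acidification. If fixation is essential, LAMP1 staining after formaldehyde can report compartment abundance and morphology, though not acidity.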